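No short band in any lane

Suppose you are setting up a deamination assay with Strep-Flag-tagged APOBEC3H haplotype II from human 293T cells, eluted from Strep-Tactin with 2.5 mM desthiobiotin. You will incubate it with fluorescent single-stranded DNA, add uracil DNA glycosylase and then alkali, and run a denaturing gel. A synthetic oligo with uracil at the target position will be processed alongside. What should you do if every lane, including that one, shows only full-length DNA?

**Diagnosis.** The detection step has failed. The synthetic oligo already contains uracil, so it should be cut whether or not the deaminase works. Until it is, the other lanes say nothing about editing.

**Is the purification involved?** Elution does produce misleading blanks with glutathione S-transferase-tagged APOBEC3H haplotype I from Sf9 insect cells, which is active on glutathione beads but not detectably so after release. Your Strep-Flag haplotype II from 293T cells is a preparation that stays active after desthiobiotin elution. Nor could any loss of deaminase activity explain an uncut uracil control.

**Remedy.**

1. Treat the uracil oligo alone with fresh glycosylase in the supplier's buffer. This removes uracil and leaves a site that alkali can break.
2. Use freshly prepared alkali, and confirm the time and temperature specified for cleavage.
3. Make sure the gel can separate the expected fragment from the intact strand.

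Once the control is cleaved, repeat the assay with the eluted enzyme and keep your purification as it is.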